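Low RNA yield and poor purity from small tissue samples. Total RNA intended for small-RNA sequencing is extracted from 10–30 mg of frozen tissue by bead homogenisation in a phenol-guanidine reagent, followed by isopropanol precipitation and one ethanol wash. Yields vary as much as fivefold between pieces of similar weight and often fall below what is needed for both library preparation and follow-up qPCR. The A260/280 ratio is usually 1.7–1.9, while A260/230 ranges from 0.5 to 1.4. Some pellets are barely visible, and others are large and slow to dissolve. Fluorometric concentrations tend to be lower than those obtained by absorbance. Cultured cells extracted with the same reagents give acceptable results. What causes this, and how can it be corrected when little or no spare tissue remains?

The likeliest cause is incomplete homogenisation and variable pellet recovery, with guanidine or phenol carryover. Phenol inflates absorbance, so trust fluorometry. Large pellets suggest salt, polysaccharide or protein.

1. Rescue existing extracts first, testing one. Add 15 µg glycogen, 0.1 volume of 3 M sodium acetate and three volumes of ethanol. Chill overnight at −20°C, spin cold at 16,000 g for 30 minutes, wash twice with 80% ethanol and dry briefly.
2. If impurities persist, use a column protocol that retains small RNAs.
3. Homogenise remaining tissue completely, straight from frozen, in 1 mL reagent. Spin out debris, repeat the chloroform extraction and precipitate with glycogen.

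If RNA remains scarce, reserve a qPCR aliquot and prepare all libraries with a low-input kit at one input, around 10–50 ng.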